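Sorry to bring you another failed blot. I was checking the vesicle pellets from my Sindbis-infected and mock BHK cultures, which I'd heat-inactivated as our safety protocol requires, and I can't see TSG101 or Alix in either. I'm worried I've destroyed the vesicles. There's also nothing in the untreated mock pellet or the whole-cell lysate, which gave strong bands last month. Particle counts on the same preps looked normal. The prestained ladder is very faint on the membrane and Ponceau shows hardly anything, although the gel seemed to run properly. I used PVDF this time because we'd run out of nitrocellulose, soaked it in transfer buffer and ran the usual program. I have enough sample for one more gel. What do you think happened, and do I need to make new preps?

Almost certainly the transfer failed because the PVDF wasn't wetted in methanol first. Unlike nitrocellulose, it won't wet properly in transfer buffer alone and so binds very little protein. That explains the faint ladder, empty Ponceau and blank lysate. Heat can't explain the untreated samples, and nothing here suggests you need new preps.

Soak the PVDF in 100% methanol for about 30 seconds, until evenly translucent, rinse it in water, and equilibrate it in transfer buffer for at least five minutes. Keep it wet from then on. If you still have the old gel, a Coomassie stain will show how much protein stayed behind.

Before using your last sample, run just ladder and lysate and take that through to both antibodies. If Ponceau is still blank, make fresh buffer and check the stack for good contact and orientation, with the membrane on the positive side, or borrow some nitrocellulose.

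Once the test works, run the vesicles and check Ponceau before blocking. Cut the membrane at about 70 kDa so you can probe Alix (about 95 kDa) and TSG101 (about 45 kDa) from that one gel. Comparing the heated and untreated mock lanes will then tell you whether inactivation affects your signal.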